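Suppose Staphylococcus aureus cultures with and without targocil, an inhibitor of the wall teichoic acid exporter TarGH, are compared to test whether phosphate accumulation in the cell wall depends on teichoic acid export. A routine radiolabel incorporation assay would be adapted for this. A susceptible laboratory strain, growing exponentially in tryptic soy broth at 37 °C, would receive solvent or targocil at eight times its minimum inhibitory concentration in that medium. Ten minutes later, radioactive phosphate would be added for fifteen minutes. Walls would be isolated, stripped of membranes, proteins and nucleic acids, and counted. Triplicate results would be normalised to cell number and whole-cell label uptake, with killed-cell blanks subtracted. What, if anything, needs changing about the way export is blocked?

I need export to be strongly inhibited throughout the pulse, in cells that can still take up phosphate. The strain is susceptible and the MIC comes from the same medium, so an eightfold excess gives a reasonable margin. The culture will be denser than an MIC inoculum, but micromolar drug should still vastly outnumber the transporters.

Is ten minutes long enough? Targocil acts directly on an existing membrane protein, so I don't have to wait for anything to be diluted by growth. Polymer exported beforehand could still be attached to the wall, but it was made before the label arrived and won't be counted. Resistant mutants can't take over in twenty-five minutes, which is about one doubling.

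Could treated walls lose counts just because the cells are sick? The exposure is short, and targocil is mainly bacteriostatic, so I don't expect substantial lysis. Cell number and whole-cell uptake account for differences in growth and label entry. Wall label contributes to that uptake, so normalising might slightly understate a decrease, but wouldn't create one.

Blocking export also traps lipid carrier, which can slow peptidoglycan synthesis. That is a consequence of the block, though, and mature peptidoglycan carries little phosphate of its own. Teichoic acid is the main phosphate-bearing polymer attached to it, so this doesn't offer a convincing rival explanation for a large fall.

Does the wall preparation treat both samples fairly? Treated cells should accumulate labelled precursor inside, which could mask inhibition if it carried over. But that precursor is lipid-linked and should leave with the membranes, as should lipoteichoic acid and phospholipid. Nucleic acids are removed too, and killed-cell blanks cover passive sticking.

A genetic shutoff would be slower and allow more secondary changes, while inhibiting TarO would test synthesis rather than export. Neither would answer my question better. I'll leave the block unchanged and run the assay with targocil at eight times the MIC, added ten minutes before the label.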